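Read the plates hastily, and you'd call every colony a success. You switch on an enzyme that rearranges a synthetic yeast chromosome, apply stress, and get colonies only from the induced culture. Yet most can be unrearranged. Rearrangement injures many cells, which probably gives those that avoid it a head start.

Now take hamster cells that cannot make the surface sugar heparan sulfate. Cells that do make it, and we don't know where they come from, can dominate the flask in weeks. Binding tests then understate the sugar's importance. Both populations drift away from the altered type before anyone scores them.

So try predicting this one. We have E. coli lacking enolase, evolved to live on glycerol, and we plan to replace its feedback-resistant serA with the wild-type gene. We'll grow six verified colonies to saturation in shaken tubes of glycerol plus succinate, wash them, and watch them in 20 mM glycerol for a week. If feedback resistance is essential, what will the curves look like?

You want to say six flat lines. But again there's a period of competition between making the cells and scoring them. Our counterpart of the unrearranged yeast, or the sugar producer, is a cell with a new mutation in SerA's regulatory domain. Several substitutions will serve, and glycerol in the tube probably lets their carriers pull ahead. So expect a mixture, with some lines flat and others climbing after hours or days. You might dismiss a mutation that the strain really needs.

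Clean starting colonies aren't enough here, because suppressors can appear afterwards. You have to keep the test substrate out of the preculture. Grow both revertant and parent on xylose with 40 mM succinate, starting with a guess of 5 to 10 mM xylose. We couldn't have deduced that choice, but in this background the revertants then stay flat on glycerol beyond five days. Include supplemented wells to show that they're alive.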